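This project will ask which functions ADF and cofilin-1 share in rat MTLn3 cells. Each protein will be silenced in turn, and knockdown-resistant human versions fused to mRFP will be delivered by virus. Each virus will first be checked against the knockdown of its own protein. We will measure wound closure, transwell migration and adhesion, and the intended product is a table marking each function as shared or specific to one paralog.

A table filled in from the fusions alone could mark a shared function as specific. In these cells, ADF-mRFP corrects the wound phenotype of ADF depletion, yet only untagged ADF reduces migration after cofilin-1 depletion.

We will therefore add a resistant, untagged construct for each paralog and test it for self-rescue. Each replacement experiment will contain control cells, unrescued cells, cells given back the depleted protein, and cells given the other paralog with or without mRFP. Tagged and untagged levels will be compared on one immunoblot, using an antibody against the paralog supplied.

Every direction and readout will be classified separately under these rules.

1. Rescue by either form will count as substitution at the expressed dose, with no inference about native levels.
2. Where only the untagged form rescues, further work will use that form. If it is more abundant, we will match doses before implicating mRFP.
3. Where both fail, we will enter "specific" only if the untagged protein is adequately expressed and self-rescues, and restoring the depleted protein succeeds. Otherwise we will enter "unresolved".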